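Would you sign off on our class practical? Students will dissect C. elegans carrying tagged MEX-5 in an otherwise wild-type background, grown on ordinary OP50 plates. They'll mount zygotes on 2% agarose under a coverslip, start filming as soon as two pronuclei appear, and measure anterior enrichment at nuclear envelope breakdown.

Starting that early puts the cells under mechanical strain while they are setting up their axis, so I checked whether these cells have any reason to be vulnerable. Mild strain can matter when the machinery is already impaired. A weakly polarizing par-1 mutant can respond variably to early compression, possibly because it has lost a fallback, and is best left in the uterus until pronuclear migration.

Your embryos have normal polarity machinery, with no mutation or RNAi to weaken it, and wild type generally tolerates a standard pad. The practical can go ahead unchanged. Have the students mount young zygotes, watch the gradient form, and take their measurement at envelope breakdown.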